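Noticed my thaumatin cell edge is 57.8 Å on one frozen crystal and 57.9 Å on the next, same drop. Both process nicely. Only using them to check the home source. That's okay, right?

Yes, that's fine. A difference of 0.1 Å is under 0.2%, well within normal variation between frozen crystals, even from the same drop. Each one cools a little differently, and both values are typical of tetragonal thaumatin.

Either will do for checking the source. Keep the better one as a reference, collect with the same distance, exposure and oscillation each time, and log I/σ and low-resolution Rmeas, which tell you much more about source performance than the cell does.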